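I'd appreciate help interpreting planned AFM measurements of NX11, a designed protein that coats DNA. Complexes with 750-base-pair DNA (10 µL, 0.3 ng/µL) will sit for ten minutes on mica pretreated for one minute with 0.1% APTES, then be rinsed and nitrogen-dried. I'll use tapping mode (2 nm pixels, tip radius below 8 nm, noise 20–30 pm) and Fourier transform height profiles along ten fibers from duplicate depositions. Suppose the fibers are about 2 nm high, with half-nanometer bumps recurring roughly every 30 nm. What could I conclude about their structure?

Picture one complex going through your preparation. Over ten minutes it diffuses to the surface and is caught by the APTES amines at many points. The rinse then removes salt and loose protein, and drying takes away its water and presses it flat before the tip arrives. It will be thinner than it was in solution, so 2 nm is a dried height. Even so, bare DNA usually measures only about 0.5 to 1 nm in air, which suggests that the coat has survived.

Could rinsing or drying have broken a smooth coat into beads? That would require substantial loss or movement of protein on a fiber already pinned down. It is possible, but I would expect uneven lumps and gaps that vary between depositions. A shared, well-defined spacing on continuous fibers is better explained by organisation of the complex, and pinning preserves axial distances much better than heights.

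I also wondered about the support or the DNA showing through. Mica's lattice repeats at about 0.5 nm and the DNA helix at about 3.4 nm, far from 30 nm. APTES can form bumps of this height, but they would be irregular and would also appear beside the fibers, which you can check in the same images. Your measurement has ample margin, with 15 pixels per repeat and bumps around twenty times the noise.

You could reasonably conclude that NX11-coated DNA forms fibers with a roughly 30 nm axial repeat, most likely reflecting regular organisation of the protein coat, as measured in the dried, adsorbed state. A fiber of about 255 nm holds only eight or so repeats, so quote the period to within a few nanometers. The pattern is compatible with a helical coat, but height profiles alone do not establish a helix, its handedness or its diameter in solution.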